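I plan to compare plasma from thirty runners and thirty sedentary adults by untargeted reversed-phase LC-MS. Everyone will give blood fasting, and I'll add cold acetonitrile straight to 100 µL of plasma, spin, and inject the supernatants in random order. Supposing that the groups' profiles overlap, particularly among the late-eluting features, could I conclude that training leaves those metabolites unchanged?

Most people would ask about instrument drift, but your random injection order keeps that from systematically favouring either group.

My concern is that you would be describing a whole sample from the portion that survives a spin. Molecules fastened to something that sediments leave with it, so the liquid shows where they went as well as how much there was. In worm homogenates, a gentle clearing spin removes membrane-bound proteins, and a protein that has merely moved can appear to have dwindled.

Your pellet consists of plasma proteins, and they probably take some hydrophobic metabolites with them, though that explanation is unproven. Those are the compounds that tend to elute late. Weak, noisy peaks could conceal a real training effect, so you could claim only that this extraction detected no difference.

Plasma brought to 1% formic acid before precipitation gives stronger signals in both polarities, and better reproducibility mainly in positive mode. Lower doses are insufficient, and you can't rescue finished extracts with acid. Add 11.1 µL of 10% formic acid to your 100 µL, vortex for 30 seconds, and follow with about 445 µL of cold acetonitrile. Try five replicates of a pool with and without acid. If intensity and precision improve and your priority compounds are preserved, treat all sixty samples, blanks and controls that way.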